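A yeast two-hybrid test is meant to reveal whether two proteins bind, by letting cells grow when they do. Yet a real partner can be missed if the cell rapidly destroys it, probably because too little survives to trigger growth.

Phosphate transporters are likewise tested by asking whether they rescue yeast lacking its own. A weak one can look dead when phosphate is the only phosphorus source, probably because colonies appear only if it supplies the cell's whole need.

Both tests demand the activity plus something more, and a blank plate cannot say which was missing.

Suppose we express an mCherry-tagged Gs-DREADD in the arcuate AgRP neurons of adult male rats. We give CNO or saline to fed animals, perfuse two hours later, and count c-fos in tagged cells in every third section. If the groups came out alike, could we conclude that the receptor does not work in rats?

This count also sits several steps beyond the event of interest, so real activity can go unrecorded. Receptor signalling corresponds to binding or transport, and c-fos production to colony growth. Equal counts could make us abandon a good receptor. Unlike the yeast tests, this one has no known fix in the conditions, so change the marker.

In mouse AgRP neurons, Gs-DREADD activation can raise phosphorylated CREB (pCREB) and drive days of feeding without detectable c-fos induction. Gq activation gives the reverse staining pattern. The reason is unknown, and in rats this is only a suspicion, to be checked as follows.

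1. Pilot both stains on adjacent sections, including reporter-only rats given CNO.
2. Add Gq-DREADD rats to check the c-fos stain.
3. Score the percentage of tagged cells with pCREB in each rat. A rise over both controls would indicate signalling despite flat c-fos.
4. If it rises, size the main experiment on that pCREB difference.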